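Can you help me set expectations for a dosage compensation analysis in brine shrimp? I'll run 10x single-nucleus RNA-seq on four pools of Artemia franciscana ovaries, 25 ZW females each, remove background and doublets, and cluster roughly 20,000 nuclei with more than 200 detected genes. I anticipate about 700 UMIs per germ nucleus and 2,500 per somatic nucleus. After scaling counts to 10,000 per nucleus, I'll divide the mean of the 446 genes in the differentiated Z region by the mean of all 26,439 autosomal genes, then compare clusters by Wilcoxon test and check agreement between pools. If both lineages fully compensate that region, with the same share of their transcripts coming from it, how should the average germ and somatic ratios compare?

Let's write out the ratio for one nucleus: Z counts divided by autosomal counts, multiplied by 26,439/446. Scaling to 10,000 multiplies both counts equally, so it cancels exactly.

What differs between lineages is depth. Could missed transcripts depress the smaller gene set more? With zeros included and no log transformation, sampling reduces both expected totals proportionally. If the region supplies roughly 1.7% of transcripts, we get about 12 Z UMIs per germ nucleus and 42 per somatic nucleus. That means roughly 29% versus 15% counting noise, around the same mean. The denominator contains hundreds of counts, so bias from dividing by it is only a fraction of a percent.

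We should also consider the Wilcoxon test, which compares ranks. The germ distribution is wider and slightly more skewed, so thousands of nuclei could yield a small p-value despite equal means. The size of the difference in each pool is the better guide.

We should expect essentially equal average germ and somatic ratios, with more scatter among germ nuclei. Their shared value need not be exactly 1, because the two gene sets may differ in average expression. A substantial germline drop across all four pools would not be explained by lower depth.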